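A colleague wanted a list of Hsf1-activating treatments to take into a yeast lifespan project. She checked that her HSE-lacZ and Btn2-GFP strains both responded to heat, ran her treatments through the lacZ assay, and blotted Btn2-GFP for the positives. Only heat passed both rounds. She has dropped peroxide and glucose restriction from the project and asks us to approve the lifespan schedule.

Screening with one reporter and confirming with another is customary, but it keeps only what both can see. Despite strong heat responses, HSE-lacZ may overlook glucose starvation and Btn2-GFP may overlook peroxide, so each round could have removed a real activator. Before scheduling, she should test both strains with every treatment across doses and times, dividing treated signal by matched mock. A reproducible rise in either makes a candidate, which she can verify by mutating that promoter's heat shock elements. Reports from different labs conflict, so her own measurements must establish which reporter suits each treatment.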